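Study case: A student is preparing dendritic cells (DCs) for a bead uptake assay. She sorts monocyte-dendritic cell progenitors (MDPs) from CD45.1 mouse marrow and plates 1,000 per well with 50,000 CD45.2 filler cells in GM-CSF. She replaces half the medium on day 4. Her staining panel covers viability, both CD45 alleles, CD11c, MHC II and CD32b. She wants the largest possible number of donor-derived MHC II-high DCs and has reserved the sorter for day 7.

A hasty recommendation to culture for three weeks would take this student well past her best harvest.

Question 1: When does a one-week harvest miss the peak?

Answer: It misses when GM-CSF cultures start from granulocyte-monocyte progenitors (GMPs), including Ly6C+ GMPs, or from FLT3-negative common myeloid progenitors. Their DCs peak after the second week, apparently because the cells pass through several intermediate stages. Those cultures need a 21-day plan.

Question 2: Should she change her reservation?

Answer: No. She sorted MDPs, whose DCs peak by about day 7. Any slow progenitors in the filler carry CD45.2 and will be gated out. She should collect floating and loosely attached cells by gentle pipetting on day 7, then sort live CD45.1+ CD11c+ MHC II-high cells. Her yield is live cells × donor fraction × DC fraction among donor cells.

Question 3: Would mostly CD32b-negative DCs be a reason to wait?

Answer: No. Early MDP-derived DCs are normally mostly negative. Mainly positive cells are expected from late GMP cultures or aged MDP cultures. She can proceed with her assay.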